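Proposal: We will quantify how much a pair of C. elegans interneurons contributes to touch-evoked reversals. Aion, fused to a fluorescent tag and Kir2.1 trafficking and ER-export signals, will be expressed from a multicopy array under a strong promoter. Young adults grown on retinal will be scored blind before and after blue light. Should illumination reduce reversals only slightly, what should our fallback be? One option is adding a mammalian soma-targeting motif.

Review: The design pushes both the amount of channel and its transport to the membrane, then treats the unilluminated animal as intact. Cells loaded this way can lose function ahead of any stimulus. The explanation is uncertain, but may be leak or excess protein. A small response to light can thus mean that much of the damage is already done.

Your worms might reverse poorly from the outset, leading you to blame a feeble opsin or dismiss the interneurons. I can only suspect this in worms. In fly larval nociceptive interneurons, Aion with these signals impairs the baseline at 20xUAS, and the weaker 5xUAS is enough to silence. The potassium channelrhodopsin KCR1, however, is best started in its validated 20xUAS lines, so each construct needs checking. I wouldn't rely on the motif, since Kv2.1 targeting doesn't improve Aion in fly larvae.

Make the first fallback a comparison of unlit, retinal-fed transgenics with marker-only worms and siblings lacking the array. If the transgenics are deficient, exclude stray light, including the microscope lamp, apply 595 nm closing light and score again. If the deficit holds, inject less opsin DNA or use a single-copy insertion. Consider stronger expression only when the baseline is normal and inhibition remains weak despite sufficient retinal and light.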